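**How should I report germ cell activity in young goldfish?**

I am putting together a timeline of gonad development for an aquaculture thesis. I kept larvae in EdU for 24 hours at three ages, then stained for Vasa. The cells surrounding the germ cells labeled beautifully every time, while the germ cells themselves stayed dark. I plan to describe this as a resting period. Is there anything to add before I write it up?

**Best answer**

First find out whether those cells are really resting. In zebrafish at about 8–13 days, an EdU bath can label most gonadal soma and no germ cells even as the germline expands. Your bright surrounding cells therefore do not validate the negative.

Experience varies from lab to lab, and I cannot promise that goldfish behave alike. Check by counting germ cells at two-day intervals across your timeline. If numbers climb while labeling stays at zero, the assay has failed.

Then add phospho-histone H3 (pHH3), which the cells produce themselves. It is easy to dismiss as too sparse, but tyramide amplification and scoring of nucleus-wide signal can reveal it in roughly half of zebrafish germ cells at day 10. Adapt this zebrafish procedure:

1. Leave larvae overnight in 4% paraformaldehyde at 4°C, followed by at least 16 hours in methanol at −20°C.
2. Rehydrate them. If pigment interferes, bleach for 10–15 minutes in 3% H2O2 plus 0.5% KOH. Treat with proteinase K.
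3. Give them one hour in PBS with 2% BSA, 2% goat serum, 0.1% Triton X-100 and 1% DMSO.
4. Add mouse anti-pHH3 and rabbit anti-Vasa for a night at 4°C.
5. Use an HRP secondary and fluorescent tyramide for pHH3, and a fluorescent secondary at 1:500 for Vasa. Counterstain with DAPI.
6. Scan each entire gonad with a step no larger than 5 µm, and avoid counting any cell twice.
7. Count germ cells with pHH3 across the nucleus as positive. Insisting on metaphase or anaphase would lose these prophase cells.
8. Divide positive germ cells by all germ cells in that gonad and multiply by 100.

Work out digestion, primary dilution and tyramide timing on spare normal larvae, including a no-primary control, and then leave them unchanged.

Stage the fish carefully and report a relative index. G2 cells may be included, so do not derive division rates or compare it with your somatic EdU percentages. Also stain for cleaved caspase 3, since death could conceal division behind flat counts.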